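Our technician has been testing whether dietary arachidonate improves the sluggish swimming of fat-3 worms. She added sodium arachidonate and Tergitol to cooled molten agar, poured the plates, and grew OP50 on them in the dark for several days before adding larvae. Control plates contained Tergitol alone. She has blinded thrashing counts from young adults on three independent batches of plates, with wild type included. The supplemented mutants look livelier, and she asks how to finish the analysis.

Compare supplemented mutants with the detergent-only mutants within each batch, using the counts she already has. Average the worms on each plate, then average the plates for each condition, and calculate the difference for each batch. Report the mean of those three differences with its confidence interval. Plot wild type beside them to show how complete the recovery is.

A reviewer might wonder whether she needed the methyl ester. That concern arises when a fatty acid is mixed into bacteria immediately before seeding, where the free acid, and probably its salt, can fail to rescue and make a relevant lipid seem unimportant. Her salt was cast into the agar with detergent, and the lawn grew on it. This is a separate, established way of feeding fatty acids, in which the bacteria take up the lipid as they grow. There is no reason to change reagents or repeat the work.

If the improvement holds across batches, she can report that dietary arachidonate improves swimming in fat-3 animals, acting either directly or through its products.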